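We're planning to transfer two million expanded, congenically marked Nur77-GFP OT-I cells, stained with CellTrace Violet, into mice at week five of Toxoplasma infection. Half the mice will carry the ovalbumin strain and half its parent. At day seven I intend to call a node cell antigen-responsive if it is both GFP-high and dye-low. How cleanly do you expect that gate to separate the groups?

Your gate requires two signals to agree, though one describes a cell's recent state and the other its accumulated past. Such a rule sounds rigorous, but if one signal doesn't discriminate, demanding it discards true positives without any assurance of removing false ones.

GFP is the doubtful partner. In expanded cells a week into this kind of transfer, its level can be equivalent in the two infections. We don't know whether culture, inflammation or fading after stimulation accounts for that. I can't predict your double-positive percentage, but you risk excluding many cells that divided in response to antigen, and so understating the response.

Drop GFP from the definition. Take all donors by their congenic marker, draw the fully diluted gate from unlabelled host CD8 cells, and expect around half to fall within it with ovalbumin, versus around a tenth without. Those are shares of recovered cells, rather than of the cells injected. Non-draining nodes may look just as positive, so make every comparison against the same node type in parental-infected mice, and call the response antigen-dependent when that difference repeats across experiments.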